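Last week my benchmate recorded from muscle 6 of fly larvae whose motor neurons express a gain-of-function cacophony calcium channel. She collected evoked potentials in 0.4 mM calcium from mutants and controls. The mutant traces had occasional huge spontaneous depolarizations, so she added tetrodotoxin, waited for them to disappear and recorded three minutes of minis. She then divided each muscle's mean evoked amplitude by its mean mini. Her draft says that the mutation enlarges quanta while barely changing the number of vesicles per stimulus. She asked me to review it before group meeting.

Neither conclusion is established yet, because her division assumes that each mini is one vesicle. At hyperexcitable terminals, minis can stay inflated after tetrodotoxin removes the giants, probably because several vesicles fuse together. Her vesicle counts could be roughly 40% too low. Calcium-free saline, BAPTA-AM or a switch to medians would not reliably help. She needs to measure quantal size from evoked responses when release is rare.

1. Record the mean evoked amplitude, V, in 0.4 mM calcium.
2. Without tetrodotoxin, lower calcium until about 80% of stimuli fail, at which point about 90% of successes should be single vesicles. Start near 0.14 mM and adjust each genotype separately. The mutant may still release several vesicles there and need 0.1 mM or less.
3. Deliver several hundred stimuli to collect about 100 successes. Stay well above nerve threshold, so that failures reflect release, and count only responses at the expected latency.
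4. Plot the amplitudes and take the center of the first peak above the failures as q. The mean of successes would include multiple releases.
5. Calculate m_low = ln(trials/failures), which describes only the low-calcium condition.
6. Calculate working quantal content as m = V/[q(1 − V/D)], where D is reversal potential minus resting potential. This approximately corrects for nonlinear summation. Resting potential and input resistance must be comparable in both salines.

She should then lower calcium further and confirm that failures rise and large responses dwindle while the peak stays put. The mean low-calcium response, with failures as zero, divided by m_low should approximate q. A larger value suggests that vesicles are not released independently.

The evidence for multivesicular minis is indirect, so her own measurement must decide. A first peak matching control minis would favor that explanation, whereas a persistently shifted peak would support her claim of larger quanta.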